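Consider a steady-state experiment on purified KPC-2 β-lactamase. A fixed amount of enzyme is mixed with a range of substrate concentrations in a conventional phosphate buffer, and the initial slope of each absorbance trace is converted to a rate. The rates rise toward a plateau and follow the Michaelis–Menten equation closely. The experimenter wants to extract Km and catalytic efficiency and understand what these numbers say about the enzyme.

Begin by counting the enzyme's states. Besides free E and substrate-occupied ES, there is EB, because phosphate (B) competes with substrate, probably at the carboxylate-binding pocket.

At steady state, [ES] = [E][S]/Km and [EB] = [E][B]/Ki. Total enzyme is therefore [E](1 + [B]/Ki + [S]/Km). Substituting into v = kcat[ES] gives:

v = Vmax[S]/(Km(1 + [B]/Ki) + [S])

At fixed [B], this is an ordinary hyperbola with an unchanged plateau, so a good fit proves nothing about interference. The fitted midpoint, however, is Km(1 + [B]/Ki). With Ki near 7 mM, 50 mM phosphate predicts about eight times the Km and one eighth the efficiency. Active-site inhibitors face the same competition, so their IC50 values rise.

Separating Km from Ki requires changing [B]. Collect curves from 10 to 100 mM buffer at one pH, holding ionic strength constant with NaCl, and fit them together to this equation. The real bias varies with conditions and may be smaller than predicted.

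For routine measurements, make [B]/Ki small by using 10 mM HEPES with 150 mM NaCl at pH 7.0.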